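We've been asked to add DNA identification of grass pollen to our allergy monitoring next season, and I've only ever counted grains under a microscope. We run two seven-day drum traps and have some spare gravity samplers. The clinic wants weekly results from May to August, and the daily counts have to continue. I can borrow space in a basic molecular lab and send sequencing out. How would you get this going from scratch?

I'd use ITS2 metabarcoding on material from the drum traps, and offer the first season as a pilot. Expect genera or species groups, with rough proportions, one to two weeks after collection. Some grasses, notably Lolium and certain Festuca, separate poorly.

If the traps share a site, dedicate one to DNA. Otherwise, split each tape lengthwise, after checking that your counting transects fit on half and give comparable counts. Gravity samplers are a useful backup, but they don't measure a known air volume.

- Over winter, list your local grasses, check their ITS2 references and sequence identified specimens to fill gaps. Book a provider that accepts small weekly batches, since turnaround will be your main constraint.
- Test the whole process by March, using your usual adhesive, known pollen mixtures and a range of grain numbers to find your detection limit.
- Each week, cut the tape into days with bleached, rinsed tools, away from stain and mountant. Freeze the DNA portions at -20 °C.
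- Bead beat for about two minutes at 30 Hz, checking under your microscope during the trial that the grains break. Extract with a plant kit, elute in 50 µL and pool equal volumes by week, keeping the remainder for investigating peaks.
- Run triplicate PCRs with adapter-tailed plant ITS2 primers, 2 µL of template and 30 to 35 cycles. Include blank coated tape, a PCR blank and a known mixture, and keep amplified products away from the setup area.
- Request indexing and paired 300 bp reads, aiming for 50,000 per sample. Process them with DADA2 against your local references, or have the provider do it.

Report the dominant grasses alongside your daily counts, without converting reads to grains, because copy number varies among species.

If the clinic needs results within days, or only cares about a few grasses, use targeted qPCR weekly and sequence everything in September. Settle that with them before ordering anything.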